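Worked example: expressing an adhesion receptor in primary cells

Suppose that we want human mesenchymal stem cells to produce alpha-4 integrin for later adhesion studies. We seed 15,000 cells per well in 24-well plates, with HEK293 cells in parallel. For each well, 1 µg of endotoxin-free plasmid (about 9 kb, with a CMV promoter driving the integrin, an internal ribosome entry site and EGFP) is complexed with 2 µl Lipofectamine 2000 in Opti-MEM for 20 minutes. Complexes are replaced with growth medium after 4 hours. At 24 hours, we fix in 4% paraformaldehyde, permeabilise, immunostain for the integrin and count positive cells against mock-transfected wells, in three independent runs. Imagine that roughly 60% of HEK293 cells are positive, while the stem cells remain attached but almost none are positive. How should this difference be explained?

The HEK293 result shows that the plasmid, complexes and staining all work. Could the construct simply be too large for stem cells? Larger plasmids do transfect less efficiently, but 9 kb is a routine size, both cultures received it, and the integrin comes first, so its translation does not depend on the ribosome entry site. Size may lower the yield, but the gap still comes from the cells. Primary mesenchymal stem cells divide slowly, giving DNA few opportunities to enter the nucleus, and generally handle lipid complexes less productively than HEK293 cells. The difference therefore reflects cell type: these stem cells deliver and express lipofected plasmid DNA poorly under these conditions.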